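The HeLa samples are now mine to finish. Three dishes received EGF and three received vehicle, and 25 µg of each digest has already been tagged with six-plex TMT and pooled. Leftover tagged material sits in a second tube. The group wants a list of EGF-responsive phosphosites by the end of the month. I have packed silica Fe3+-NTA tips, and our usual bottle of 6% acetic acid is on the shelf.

A loading buffer proven on unlabeled phosphopeptides may let their TMT-labeled forms drain away. That holds for TiO2 as well as my iron tips, so the bottle stays on the shelf. Otherwise I could get a very pure eluate with sensible ratios and still be missing scarce EGF sites.

What I need most is gentler binding. Both tip equilibration and dissolving the desalted pool will use 0.5% acetic acid in water, close to pH 3, with no acetonitrile. Perhaps less acid means less competition for the metal, though that is unproven. Afterward I can wash with 80% acetonitrile containing 1% trifluoroacetic acid, follow with 0.5% acetic acid, release the peptides with 200 mM ammonium dihydrogen phosphate and desalt.

How will I know what I kept? Nobody has established that 0.5% is optimal, so I will rehearse both concentrations on the tagged leftovers. Everything that runs through, washes included, gets dried, desalted and enriched again at 0.5%. Each peptide's first-pass area over its two-pass total approximates recovery, although it overlooks whatever escapes twice.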